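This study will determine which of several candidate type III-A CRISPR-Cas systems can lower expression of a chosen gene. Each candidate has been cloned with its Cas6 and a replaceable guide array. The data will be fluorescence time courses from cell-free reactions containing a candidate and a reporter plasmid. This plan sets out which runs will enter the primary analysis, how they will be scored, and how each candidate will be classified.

Only runs in which all plasmids were added together will enter the primary analysis. Expressing the effector beforehand improves Cascade assays but can abolish Csm repression, so such runs could misclassify active candidates. Because late targets may also conceal activity, every candidate must have several guides against early transcript sites that lack anti-tags, which are flanks complementary to the crRNA tag.

The outcome will be relative expression after 16 hours at 29°C, defined as (T − B)/(N − B). Here T, N and B are the fluorescence of targeting, nontargeting and mix-only wells. Duplicate wells will be averaged, and conditions will be compared by Welch's t-test across three independent experiments.

A candidate will be called active in extract if a targeting guide significantly lowers expression while its template-strand control remains close to one. Others will be listed as unresolved and retested at new early sites.

These defaults rest on limited evidence and may not suit distant systems. Any amendment allowing pre-expression will require testing both schedules with a working guide, each normalized to its own nontargeting control.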